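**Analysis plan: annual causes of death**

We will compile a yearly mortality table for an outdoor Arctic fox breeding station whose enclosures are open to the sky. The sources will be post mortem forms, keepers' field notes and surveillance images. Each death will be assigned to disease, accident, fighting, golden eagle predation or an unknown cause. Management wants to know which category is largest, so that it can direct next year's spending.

**Examination.** Remains will be recovered promptly. In addition to inspecting the skull, the examiner will skin the back of the neck and shoulders and record punctures and associated trauma. This is required because golden eagles kill some captive Arctic foxes without piercing the skull, leaving punctures in those areas instead. The examiner will also note jaw closure, open the mouth and retain any feathers for identification. Scant remains are not exempt, as some eagle kills still have feathers in the mouth when largely consumed.

**Classification.** Eagle predation will be assigned from wounds, tracks and images. Mouth feathers will trigger a review of that evidence, but will never suffice, because their frequency after scavenging alone has not been established. Neither a featherless mouth nor a lack of talon marks will exclude an eagle.

**Reporting.** We will give counts and percentages for each cause and state how many carcasses had the full examination. Any death recorded as "not eagle" solely because the skull was intact will be re-examined if the carcass is stored, and otherwise moved to the unknown category.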